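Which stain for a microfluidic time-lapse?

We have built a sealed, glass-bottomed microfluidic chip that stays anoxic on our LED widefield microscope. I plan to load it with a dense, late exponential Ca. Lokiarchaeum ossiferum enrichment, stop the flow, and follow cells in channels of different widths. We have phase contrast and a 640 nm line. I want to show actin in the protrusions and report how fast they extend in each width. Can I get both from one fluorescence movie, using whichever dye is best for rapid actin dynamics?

Speeds from that movie could be about half the native values, if you see protrusions at all. Performance in eukaryotes does not predict labelling here. FastAct_X and SiR-actin barely stain Lokiarchaeum, while original FastAct labels bodies and moving protrusions but slows their growth. A chip changes neither problem.

Order SPY650-FastAct, with no X, and split your culture. Add stock to one half at 1:1,000, load both halves anaerobically into separate uncoated chips, and wait at least three hours. Near 22 °C, take 50 ms exposures at 640 nm every 10–30 seconds to locate actin. Film the dye-free chip by phase contrast.

Align on the cell bodies, make kymographs, and divide length change by time. For each width, report the unstained speed, with the stained-to-unstained ratio as the dye's effect. The size of the slowdown is poorly established, so your own ratio matters.

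Finally, check that bacteria and unstained cells are dark, and that 100–250 ng/ml swinholide A dims a separate stained aliquot.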